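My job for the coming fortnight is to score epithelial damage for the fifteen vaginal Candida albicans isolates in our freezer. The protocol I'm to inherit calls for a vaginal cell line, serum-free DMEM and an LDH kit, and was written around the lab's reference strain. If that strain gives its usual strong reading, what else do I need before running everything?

I need evidence that weaker strains will register. Vaginal isolates can stall as yeasts in shaken, serum-free DMEM while the reference grows hyphae, so mine might look falsely harmless. Most filament in buffered RPMI, though that doesn't prove they'll do more damage there.

Assuming my cells tolerate it, my default will be RPMI lacking serum and phenol red, with one yeast per 100 cells for 24 hours. I'll first put four isolates and the reference through both media, including a heavier inoculum and uninfected and lysed controls. Unless DMEM detects them comparably, I'll use RPMI, lengthening the infection if neither works.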